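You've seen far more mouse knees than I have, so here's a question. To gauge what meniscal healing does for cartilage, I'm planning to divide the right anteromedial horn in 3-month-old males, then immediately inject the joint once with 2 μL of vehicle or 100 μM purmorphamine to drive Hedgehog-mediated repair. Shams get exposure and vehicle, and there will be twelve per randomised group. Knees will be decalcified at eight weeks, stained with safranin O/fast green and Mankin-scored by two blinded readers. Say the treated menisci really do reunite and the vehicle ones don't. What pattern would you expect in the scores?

My first expectation is that cartilage will follow the meniscus. A divided horn loses hoop tension and overloads the medial compartment, so eight weeks should bring safranin O loss, fibrillation and some clefts. Reunion should restore much of the load sharing.

What could undo that reading is that purmorphamine bathes the cartilage too. Could it lower scores by itself? You're giving just 0.2 nmol, once, and free small molecules leave a joint in roughly hours, whereas abnormal loading continues for eight weeks. That pulse could start repair at a fresh wound, but it would have to give lasting protection to cartilage to mimic the benefit. Hedgehog activation in articular chondrocytes tends to promote hypertrophy and matrix breakdown, so any direct effect would more likely shrink your difference than create it.

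The straightforward reading holds, then. I'd expect Mankin scores to be lowest in shams, highest in injured vehicle knees and intermediate in treated knees, with the clearest separation medially. Protection will probably be partial, because healing takes weeks and repair tissue is mechanically imperfect.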